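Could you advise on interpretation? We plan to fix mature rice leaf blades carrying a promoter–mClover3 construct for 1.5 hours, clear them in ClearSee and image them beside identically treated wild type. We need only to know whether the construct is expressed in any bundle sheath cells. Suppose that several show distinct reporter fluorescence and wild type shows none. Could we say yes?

Your samples pass through a treatment that can take away more than intended, which makes absences hard to trust. EDTA, used to split ribosomes, also releases some of their proteins, so that genuine components seem unattached. In rice, mClover3 can fade in ClearSee unless the leaf is scraped and fixed for three hours, and positive cells are then undercounted.

For that to mislead you, though, your conclusion would have to rest on dark cells, a count or a brightness. Yours rests on signal being present. You may well lose some fluorescence, but losing it cannot create positive cells, and wild type accounts for background.

So yes, you could. Keep your preparation, image both genotypes at the same settings and depth, and, given that result, report that the construct is expressed in bundle sheath cells.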